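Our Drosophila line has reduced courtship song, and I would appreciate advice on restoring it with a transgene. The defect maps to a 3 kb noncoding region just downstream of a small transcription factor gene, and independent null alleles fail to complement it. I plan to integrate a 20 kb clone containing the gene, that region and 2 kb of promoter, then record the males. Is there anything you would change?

Start with roughly 25–40 kb on both sides of the gene, and trim after you obtain rescue. Mapping cannot reveal enhancers shared by your strains, so the 20 kb clone may omit essential DNA, even upstream. Worm researchers get such spans by co-injecting overlapping fosmids. In flies, integrate one large BAC, and compare it with your short clone and empty vector at the same attP site. Confirm that disrupting the gene eliminates rescue. These distances are borrowed from one worm locus, so widen them if song remains defective.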